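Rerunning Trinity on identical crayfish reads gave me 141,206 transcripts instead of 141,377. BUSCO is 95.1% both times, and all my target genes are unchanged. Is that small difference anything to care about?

No, that's normal. Trinity isn't fully deterministic, because parallel steps can process reads and break ties in a different order each run. Your difference is 171 transcripts, about 0.1%, and these are most likely marginal isoforms or weakly supported fragments. Identical BUSCO scores and unchanged targets are what matter.

Pick either assembly and use it for everything downstream, since transcript IDs won't correspond between runs. Archive that FASTA with its gene-to-transcript map, the Trinity version and your command, and carry on.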